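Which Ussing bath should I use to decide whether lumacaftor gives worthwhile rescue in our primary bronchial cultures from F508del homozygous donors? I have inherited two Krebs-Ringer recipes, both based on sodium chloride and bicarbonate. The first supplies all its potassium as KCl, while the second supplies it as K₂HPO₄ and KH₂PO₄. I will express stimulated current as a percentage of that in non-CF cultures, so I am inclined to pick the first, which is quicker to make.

Take the second. With no phosphate in the bath, lumacaftor-rescued F508del-CFTR gives roughly 2.5- to 4-fold less stimulated current, which could turn a worthwhile response into one you would dismiss. Your non-CF cultures should not be expected to compensate, since wild-type current shows no detectable change. The top of your fraction would shrink while the bottom stayed put.

Check that the recipe gives 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, and use it for treated, vehicle and non-CF inserts alike. Leave sodium in the apical solution, as the enhancement probably involves phosphate being taken up with sodium. To suppress sodium channel current, add 10 μM amiloride apically. Then stimulate and measure how much current CFTRinh-172 removes.

The larger response is not necessarily a better forecast of benefit in patients, so present it as percent of wild-type in that particular solution. If you also want to use older recordings made with the KCl recipe, repeat those conditions in the phosphate recipe instead of scaling up the numbers.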